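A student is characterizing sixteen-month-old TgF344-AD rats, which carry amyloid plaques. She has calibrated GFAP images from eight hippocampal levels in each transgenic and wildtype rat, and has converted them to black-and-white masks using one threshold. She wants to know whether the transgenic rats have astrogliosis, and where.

**1. What produces the stained area in her masks?**

It comes from reactive astrocytes crowded around plaques and from scattered astrocytes elsewhere, which may lose GFAP. If that loss exceeds the local gain, whole-hippocampus coverage drops below wildtype even though focal astrogliosis is present.

**2. What should she calculate?**

She should size-filter her existing masks, without watershed or hole filling, to keep only large connected patches. She can pilot the mouse cutoff of 1400 µm², adjusting it to exclude most solitary cells and fixing it before comparing groups. After summing areas across each rat's sections, she calculates:

- Total coverage = 100 × positive area / region area.
- Clustered coverage = 100 × retained area / region area.

She should present both for the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare, because measures and regions can disagree.

**3. How should she read a higher clustered value alongside a lower total?**

It points to a focal response. She cannot assume this outcome, since laboratories disagree and most find higher totals. She should check her masks against the originals and see whether slightly different settings preserve the result.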